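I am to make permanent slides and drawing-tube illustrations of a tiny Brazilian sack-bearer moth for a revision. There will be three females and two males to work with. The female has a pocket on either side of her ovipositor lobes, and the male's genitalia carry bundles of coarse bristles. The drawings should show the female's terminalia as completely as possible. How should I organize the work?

Ordinarily I would clean, extend, mount and then draw, but a finished slide shows only what survives those steps. In Micrallo minutus, which has pockets in this position, one packed with loose setae loses most of them when the last segment is extended. My moth sounds similar enough that I should expect this and check. With only three females, I can't afford to discover it from the debris.

I'll begin with the tip retracted, inspecting both pockets and photographing them through the microscope. I'll trace the outline of any contents with the drawing tube too. No brush, pressure or rinse comes before that record, since holding off may help and costs only minutes.

If setae are lodged there, I'll put the preparation through my normal handling in fluid, leaving it unextended, then repeat the views and count any strays. Next I'll ease the segment out under the microscope, photograph it from the same angles and count again. I'll do this for every female that has contents.

If setae escape, my first resort will be to draw the contents from the stage before they left. I'll pick up what comes out before changing dishes and put it in vials labeled by specimen and side. The males get different forceps and dishes, so that their bristles can't end up in those samples by accident.

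Then I'll draw recovered setae beside male and female ones at one scale, comparing length, thickness and shape. Before the coverslip goes on, I'll look inside the pockets for sockets, which would point to setae growing there.

I must also compare the walls of both pockets before calling anything asymmetrical. In M. minutus, a full pouch and an empty one are still a matching pair.

If the pockets hold nothing, I'll record both states and mount as usual. If they shed setae, I'll submit a retracted figure for contents and an extended figure for structure, with the vials cross-referenced to the slides.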